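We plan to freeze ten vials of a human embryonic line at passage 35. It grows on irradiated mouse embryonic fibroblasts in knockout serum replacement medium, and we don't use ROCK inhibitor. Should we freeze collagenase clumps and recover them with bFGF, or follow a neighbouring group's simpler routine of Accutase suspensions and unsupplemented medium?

You're weighing routines that may belong to different culture systems, and the supporting cells can change which precautions help. Your neighbours' routine suits inactivated human mesenchymal feeders. There, without added bFGF, single cells give more colonies after thawing than clumps, plausibly through greater numbers, and bFGF itself hinders recovery.

That depends on feeders that keep the cells undifferentiated without the supplement. Yours are mouse fibroblasts, on which human embryonic cells differentiate without bFGF and clone very poorly without ROCK inhibitor.

Take the first option. Lift the colonies with collagenase, pipette sparingly to keep the clumps intact, and freeze by your standard DMSO procedure. Thaw onto fresh mouse feeders with your usual bFGF from the first day.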